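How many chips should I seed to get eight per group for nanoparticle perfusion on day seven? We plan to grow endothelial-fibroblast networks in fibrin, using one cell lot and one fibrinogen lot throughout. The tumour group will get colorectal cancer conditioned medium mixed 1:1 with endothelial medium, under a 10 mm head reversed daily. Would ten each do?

Lot variation is what usually inflates these estimates, but your single lots cover that. I'd look instead at the strong stimulus, chosen with no weaker comparison. Past some point, more drive gives less working product. Bacteria strongly induced to make the fluorescent protein smURFP leave most of it without pigment, probably because pigment supply lags.

Your inducer is the tumour medium. At half or more, tumour-associated marker expression climbs, but networks become misshapen and perfuse unreliably. Ten could leave you short, and the survivors may be atypical.

Drop to about one-third, starting at 48 hours, with supplemental VEGF and FGF removed from all groups at 24 hours. The evidence is qualitative, so pilot this against continued supplementation, each with and without conditioning. On day seven, pick the condition giving tortuous vessels that carry 70 kDa dextran. Divide eight by its pass fraction, round up and add spares.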